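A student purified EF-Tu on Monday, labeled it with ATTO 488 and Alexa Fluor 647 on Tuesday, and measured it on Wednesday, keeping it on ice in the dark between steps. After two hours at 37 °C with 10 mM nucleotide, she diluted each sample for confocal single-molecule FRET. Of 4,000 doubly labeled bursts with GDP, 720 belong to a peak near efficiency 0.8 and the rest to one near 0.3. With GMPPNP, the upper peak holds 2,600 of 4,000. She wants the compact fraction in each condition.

The estimate follows from how each molecule contributes to the histogram.

1. A molecule crossing the focus emits a burst of photons. After correction for background, leakage and direct excitation, its efficiency is E = A/(A + γD). Here A and D are acceptor and donor counts, and γ corrects for unequal detection and quantum yield.

2. Efficiency depends on dye separation through E = 1/[1 + (R/R₀)⁶]. With R₀ = 53 Å, open protein at 62 Å gives about 0.28, and compact protein at 41 Å gives about 0.82. Her peaks match these predictions.

3. If both states are detected equally well, a true compact fraction p puts a share p of the bursts in the upper peak.

4. Now suppose a fraction f of molecules gives high FRET for an unrelated reason. The remaining 1 − f divide normally, so the apparent compact fraction is q = f + (1 − f)p. This matters when EF-Tu carrying these dyes has been frozen and thawed, which can unpredictably create a population at E = 0.9–1, even after flash-freezing in 25% glycerol. Its cause and frequency are not established, so each thawed aliquot needs comparison with a never-frozen GDP sample.

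5. Her protein stayed on ice from purification to incubation. It was never frozen, so thawing contributes nothing to f, and the ordinary estimate p = q applies.

6. With GDP, p = 720/4,000 = 0.18. With GMPPNP, p = 2,600/4,000 = 0.65. The counting error, √[p(1 − p)/N] for N bursts, is below 0.01 in both cases.

She should report 18% and 65% compact for this preparation, retaining the bursts above 0.9 as part of the compact peak. The GTP analog shifts the population in the expected direction. Counting error omits variation between preparations, so her final values should rest on at least three measurements from two purifications.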